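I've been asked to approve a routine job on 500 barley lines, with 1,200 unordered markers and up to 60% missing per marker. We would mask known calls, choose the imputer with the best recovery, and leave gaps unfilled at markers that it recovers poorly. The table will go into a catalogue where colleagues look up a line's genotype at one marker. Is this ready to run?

Sparse data and a method chosen by its accuracy on single entries make me pause. Such a score can undervalue estimates that will later be combined, probably because slight signals reinforce one another. In genomic prediction, an imputer with median R² near zero can still beat marker means, so there I would choose by cross-validated trait prediction.

But that requires a model that pools markers, and this catalogue has none. Someone will read one call and need it to be right, and the rest of the table won't compensate if it is wrong. Genotype recovery is exactly what our users depend on, and masking measures it.

I'll approve the plan as written: compare imputers on masked calls, take the best, and leave the gaps at poorly recovered markers blank.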